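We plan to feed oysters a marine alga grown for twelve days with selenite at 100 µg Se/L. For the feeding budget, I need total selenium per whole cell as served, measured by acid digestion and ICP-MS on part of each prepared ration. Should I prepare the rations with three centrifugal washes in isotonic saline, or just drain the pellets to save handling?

A pellet does bring along more than the contents of its cells, and trouble starts when everything recovered is assigned to one location. A chaperone purified with ribosomes, for instance, can be credited to the emerging protein when it actually touches the ribosome. Likewise, selenite left on saline-washed algae gets misread as intracellular, which is why work on their internal selenium calls for phosphate washes.

That error requires a claim about the interior, and you are making none. An oyster swallows the surface too, so bound selenite belongs in your figure. You only need to clear the medium trapped between cells, which draining leaves behind and ordinary saline dilutes away.

Take your first option. Wash three times in plain isotonic saline, count the cells, and digest a portion of the suspension you will serve.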